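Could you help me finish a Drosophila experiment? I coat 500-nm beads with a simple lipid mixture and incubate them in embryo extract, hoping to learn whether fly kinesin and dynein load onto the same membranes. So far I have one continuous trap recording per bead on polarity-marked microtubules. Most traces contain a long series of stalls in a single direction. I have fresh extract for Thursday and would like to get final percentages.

Percentages taken from those traces could make shared membranes look rare even if they are the rule. Each recording samples the small patch facing the microtubule, however long it lasts.

Spend Thursday revisiting individual beads. Give each about 45 seconds to become active and collect several stalls. Then move it well above the coverslip, shutter the trap briefly so it rotates freely, and bring that same bead back to the same microtubule. Continue until it has stalled clearly both ways or reached your placement limit.

Set that limit using p, the plus-directed fraction of your existing one-way traces. Choose n active placements so that pⁿ + (1−p)ⁿ is under 0.05. An even split needs six, and a one-to-four split needs fourteen, assuming similar beads and independent placements.

Reversal rates with brain motors may not transfer to flies, so measure yours. Expect about 2p(1−p) of beads to switch on their first retest if all carry both motors, and none if the motors load separately.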